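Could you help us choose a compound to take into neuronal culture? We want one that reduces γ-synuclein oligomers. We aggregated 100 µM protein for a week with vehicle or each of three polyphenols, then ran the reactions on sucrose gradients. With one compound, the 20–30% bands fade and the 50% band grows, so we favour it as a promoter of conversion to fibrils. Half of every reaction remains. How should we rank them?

Your favourite might be making dense oligomers, which can share the 50% layer with fibrils. Evidence for such species rests largely on one variant, so test your leftovers before choosing.

1. Centrifuge each in plain reaction buffer for 30 minutes at 100,000g. Fibrils pellet, while these oligomers remain soluble.
2. Measure s, the proportion of total protein still in solution.
3. Put that supernatant directly on your gradient and measure m, the proportion of recovered protein migrating like fresh monomer.
4. Rank by oligomer percentage, 100s(1 − m), which includes soluble material reaching 50% sucrose. Choose the largest reduction relative to vehicle.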